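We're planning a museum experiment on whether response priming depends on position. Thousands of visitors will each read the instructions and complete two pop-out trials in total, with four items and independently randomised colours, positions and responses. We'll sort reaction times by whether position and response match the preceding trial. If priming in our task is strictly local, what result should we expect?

You're judging a lingering effect at just one delay, which can mislead when older events act differently from recent ones. In long search sequences, priming can look local one trial back while responses from two or more trials back help at other positions.

That requires older trials, though, and your visitors have none. When they make their second response, the first is their entire history with the task, so your comparison leaves nothing out.

Strictly local priming should give faster repeats than switches when the target stays put, and no meaningful benefit when it moves. Run the ordinary two-by-two analysis on correct second-trial times, with both factors between visitors. Report the interaction and the switch-minus-repeat difference for each position condition, with confidence intervals.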